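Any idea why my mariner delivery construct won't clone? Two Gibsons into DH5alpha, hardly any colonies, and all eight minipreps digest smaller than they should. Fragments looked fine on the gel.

My best bet is that the transposase is expressed in E. coli, cutting your plasmid and selecting for deletions. Mariner needs no host factors, and many promoters leak in DH5alpha. Check the origin first, though, because an R6K backbone needs a pir strain and would give only background in plain DH5alpha.

Send three minipreps for whole-plasmid sequencing before repeating the assembly. Loss of the transposon at its ends, or assorted deletions in the transposase, points to activity or toxicity. Recover and grow at 30°C, repress the promoter (0.5 to 1% glucose for lac or arabinose, plus lacIq for lac), and use a low-copy backbone if you can. Pick the small, late colonies too, as they're often the correct ones.

Junctions at overlaps or repeated sequences suggest misassembly instead. Redesign with unique 30 to 40 bp overlaps, keeping the inverted repeats about 100 bp from fragment ends. If you find only parent or empty vector, DpnI-treat the PCR products, gel-purify the backbone, and run a backbone-only control.

For the next attempt, I'd clone the transposon first and add the transposase last, with an intact plasmid control to check the cells. If only that last step fails, switch to a tighter promoter or one that your target recognises but E. coli barely uses.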